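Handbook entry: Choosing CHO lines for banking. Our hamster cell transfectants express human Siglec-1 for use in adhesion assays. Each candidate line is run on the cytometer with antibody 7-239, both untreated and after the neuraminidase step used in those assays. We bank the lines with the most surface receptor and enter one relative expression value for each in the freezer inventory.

1. Rank the lines with antibody 7D2. Neighboring sialic acids can hide Siglec-1 even from a nanomolar binder like 7-239, making a heavily sialylated line look like a poor expresser. Both antibodies block ligand binding, but 7D2 is much less affected.
2. Prepare buffer-only and digested samples of each line to test this in CHO cells, since the supporting evidence is limited to one mouse line. Use Clostridium perfringens neuraminidase at 0.4 U/ml for one hour at 37 °C, and verify that MAL-II binding falls.
3. Titrate both antibodies on both samples, keeping them in separate tubes to prevent competition. Remember that masked receptor can remain unlabeled at a plateau.
4. Divide each digested median by its buffer-only median, subtracting background first. Then divide the 7-239 ratio by the 7D2 ratio. Values consistently above one, with 7D2 nearly flat, indicate that existing receptor was uncovered.
5. Enter the 7D2 signal as approximate expression. If digestion substantially raises both stains, immunoblot biotinylated surface protein first, because the reference then needs independent support.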